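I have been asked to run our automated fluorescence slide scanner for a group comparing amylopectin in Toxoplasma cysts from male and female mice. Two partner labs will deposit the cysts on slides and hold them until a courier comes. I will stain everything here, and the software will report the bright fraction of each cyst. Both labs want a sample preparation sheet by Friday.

My first thought is to request methanol at −20 °C, since it is convenient and alcohol keeps glycogen from dissolving. But these granules are insoluble, like starch, and cysts fixed and stored that way fluoresce less after periodic acid–Schiff staining. The scanner will simply count fewer pixels above its cutoff and report less amylopectin. If only one lab used methanol, I could even mistake a handling difference for a difference between the animals.

The sheet will therefore give both labs the same instructions. They must fix the deposited cysts in 4% paraformaldehyde in phosphate-buffered saline for 30 minutes, transfer the slides to plain buffer at 4 °C, and ship them wet and chilled. I will rule out methanol after paraformaldehyde too, because that combination is untested.

At my end, I will stain one batch, lock an exposure that leaves the brightest cysts unsaturated, and keep the cutoffs constant. I have no established shelf life to offer, so I will request duplicate slides and compare prompt staining with the longest expected wait.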